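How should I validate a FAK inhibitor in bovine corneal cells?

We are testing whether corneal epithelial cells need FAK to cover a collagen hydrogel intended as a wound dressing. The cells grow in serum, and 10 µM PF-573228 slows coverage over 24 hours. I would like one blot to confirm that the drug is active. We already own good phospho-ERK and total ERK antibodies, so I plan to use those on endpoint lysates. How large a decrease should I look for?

Your proposed readout is ERK, which need not decrease when FAK is inhibited. In Caco-2 intestinal cells, this drug can send phospho-ERK above baseline within an hour and leave it around twofold higher the next day, while FAK phosphorylation and migration both decline. Your test would call that a failed inhibitor. Reports from other cells include decreases and no change, so you will have to determine what bovine corneal cells do.

Buy antibodies against FAK-pY397 and total FAK that recognize bovine protein, and base your validation on those. Grow the cells on your hydrogel in the usual serum, then collect drug and vehicle samples after about one hour and after 24 hours. The early pair can reveal an effect that has faded or reversed by the endpoint.

For each kinase, compute (treated phospho/total) ÷ (same-time vehicle phospho/total), and analyze independent replicates with a two-sided test. Lower pY397 indicates inhibition whichever way ERK goes. Should ERK climb, try several doses and an unrelated FAK inhibitor before interpreting the increase as feedback.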